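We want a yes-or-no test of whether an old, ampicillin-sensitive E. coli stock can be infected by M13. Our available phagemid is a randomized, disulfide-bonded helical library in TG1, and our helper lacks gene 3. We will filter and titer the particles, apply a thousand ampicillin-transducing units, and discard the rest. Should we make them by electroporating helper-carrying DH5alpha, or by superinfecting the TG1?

You would be making a varied pool in cells that can take it back up, which may let damaging members hurt other producers. That is one possible reason why superinfected libraries can yield several logs less than their parent, and yours could suffer the same loss.

It would matter if you needed many copies of millions of clones. You need just a thousand infectious particles, with any inserts. Even a fall from 10^10 to 10^5 per mL would leave that many in 10 µL, and you will set the dose from the measured titer.

Superinfect the TG1 in the ordinary way. Apply your dose to the old stock and to fresh TG1, then plate both on ampicillin beside uninfected controls.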